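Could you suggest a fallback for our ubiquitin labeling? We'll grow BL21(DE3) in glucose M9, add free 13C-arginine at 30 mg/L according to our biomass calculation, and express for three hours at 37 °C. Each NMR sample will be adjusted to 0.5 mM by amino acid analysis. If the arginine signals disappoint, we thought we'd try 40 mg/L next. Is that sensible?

Most people would blame a dilute sample, but you're fixing the concentration independently.

What concerns me is making a small correction to a theoretical minimum. Living cells have competing uses and sources for their nutrients, so their response to a supplement need not be proportional. Two inadequate doses can look alike and suggest that dose is irrelevant. With your strain still able to synthesize arginine, both attempts could give mostly unlabeled residues, and you might abandon a workable method.

Feedback inhibition notwithstanding, incorporation in glucose and ammonium medium can stay low through about 40 mg/L, then rise in a sigmoid to over 85% at 80–120 mg/L. Loss to polyamine synthesis is one unproven explanation. Go straight to 100 mg/L, preferably on the first attempt, adding it at OD600 0.6 and inducing half an hour later. Reports from other labs vary, so run small cultures at 40 and 100 mg/L and compare the proteins' mass shifts before scaling up.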